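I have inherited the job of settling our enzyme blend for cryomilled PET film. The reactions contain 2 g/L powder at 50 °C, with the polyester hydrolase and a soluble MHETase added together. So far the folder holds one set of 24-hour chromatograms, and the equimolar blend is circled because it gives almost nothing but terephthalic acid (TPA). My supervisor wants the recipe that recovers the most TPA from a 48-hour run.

That clean peak doesn't tell me how much film dissolved. Free MHETase can drag on depolymerization from the outset, even in small amounts, and removing inhibitory MHET earns that back only late. The 24-hour ranking could favor zero for conversion while the 48-hour ranking favors something in between.

So I need the dose curve at several times. I'll keep the polyester hydrolase fixed, set MHETase at molar ratios of 0, 1:6, 1:3, 1:2 and 1:1, and pull samples every 12 hours through 48, going longer if the gaps are still narrowing.

Conversion will be the combined moles of TPA and its esters MHET and BHET, times 192.2 g/mol, over the initial PET mass. Dividing by the same-hour control will expose net interference wherever I get less than one. For the recipe, I'll multiply 48-hour conversion by TPA's molar share and take the best yield.

Other groups' experience is mixed, so I won't assume our pair behaves this way. I'll confirm the winner in an independent series.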